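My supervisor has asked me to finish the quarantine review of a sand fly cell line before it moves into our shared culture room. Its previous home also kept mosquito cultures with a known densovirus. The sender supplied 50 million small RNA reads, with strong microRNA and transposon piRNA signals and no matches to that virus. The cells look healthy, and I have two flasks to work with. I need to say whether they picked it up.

My first thought is to sign them off, but would an infection have to appear in these reads? It wouldn't. A persistently infected mosquito stock can lack densoviral small RNAs even though another infected stock of that line makes them in abundance. The host RNAs tell me only that the library worked. More depth can't recover molecules the cells never make, and infected cells often grow well. There is little evidence on how common such misses are, and I know of none for sand flies, so the deciding step is to test these very flasks.

First, I'll extract total RNA and save a pellet for DNA. Densoviral DNA can follow RNA through a prep, so I'll leave one aliquot untreated, give one DNase and give one RNase.

Next, I'll make random-primed cDNA, with matching tubes lacking reverse transcriptase. I'll amplify two separate viral regions and a sand fly ribosomal protein gene, including a water blank and a known positive template. A band that survives DNase and needs reverse transcriptase means transcripts. A band that survives RNase means DNA, which I can check by PCR on the pellet extract.

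I'll also remap the reads and plot any viral hits by position and strand, keeping 18–23 nt apart from 24–32 nt. A 21-nt peak on both strands would suggest processing of double-stranded viral RNA. Mostly antisense piRNAs from a short stretch might come from an integrated fragment.

Then I'll check that my two amplicons agree. An integrated fragment can amplify too, so if I suspect one, I'll try regions outside any piRNA-producing stretch.

Finally, I'll give infection and small RNA response their own lines in the review. Today's entry is "undetermined; no viral small RNAs detected," and the cells stay in quarantine. A confirmed positive makes them infected despite the empty profile. I'll write "virus not detected" only if the direct test is negative and its controls behave.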